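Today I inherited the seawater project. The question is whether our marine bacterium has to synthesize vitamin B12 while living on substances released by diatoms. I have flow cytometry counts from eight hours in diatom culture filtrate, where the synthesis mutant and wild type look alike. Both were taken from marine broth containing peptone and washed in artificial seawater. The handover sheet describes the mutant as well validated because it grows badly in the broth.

I need to know what those cells brought with them. B12 works catalytically, and washing won't remove it from the cytoplasm. A store Q lasts about log2(Q/Qmin) doublings, where Qmin is the minimum needed in filtrate. A sixteenfold surplus would buy four, possibly my whole assay. Poor broth growth tells me little about that minimum.

The starter culture is therefore what I must change. I'll confirm the requirement in defined medium, then titrate B12 until mutant yield drops while viability holds. Leaving it out entirely would give me no usable culture. Both strains get that dose and, in parallel, an ample one, so the medium change is controlled.

All four inocula go into filtrate with and without B12, at a rescue dose I'll work out separately. I'll calculate log2(final count/initial count) and watch longer for a plateau.

Rescuable failure in the depleted mutant alone suggests carryover. Failed rescue could mean starvation damage or poor uptake. Matching growth over many generations means the step is dispensable. The precedent involves one species and a quinone, so this remains a hypothesis.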